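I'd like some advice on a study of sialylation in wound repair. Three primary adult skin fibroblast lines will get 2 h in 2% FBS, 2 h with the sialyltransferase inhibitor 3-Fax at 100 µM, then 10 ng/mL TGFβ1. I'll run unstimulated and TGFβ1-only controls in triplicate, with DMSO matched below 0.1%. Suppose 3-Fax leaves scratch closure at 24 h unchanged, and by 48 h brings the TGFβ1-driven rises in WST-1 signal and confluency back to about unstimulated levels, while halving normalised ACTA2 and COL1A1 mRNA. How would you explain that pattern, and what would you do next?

Inside cells, 3-Fax is converted to a CMP-sialic acid analogue that blocks new sialylation. Existing surface sialic acid disappears through turnover, so effects build over roughly one to three days.

Could cell death explain the lower readings? It would have to be substantial, yet 100 µM is normally well tolerated, the cells close a scratch at full speed, and both WST-1 and confluency settle at unstimulated levels. Simply having fewer cells also wouldn't halve normalised transcripts. Toxicity is a poor fit.

I'd read the pattern as sialylation supporting TGFβ1-driven proliferation and myofibroblast gene expression, with migration unaffected over the first 24 h, while depletion is still developing. Altered signalling through TGFβ receptors or partner glycoproteins is a plausible mechanism.

Next, confirm loss of sialic acid with SNA and MAL-II lectins at 24 and 48 h. Then pretreat for 48 h and measure SMAD2/3 and ERK phosphorylation after TGFβ1 to locate the block, repeating the scratch under those conditions. EdU, αSMA fibres, collagen deposition and gel contraction would show how far the effect extends to repair functions.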